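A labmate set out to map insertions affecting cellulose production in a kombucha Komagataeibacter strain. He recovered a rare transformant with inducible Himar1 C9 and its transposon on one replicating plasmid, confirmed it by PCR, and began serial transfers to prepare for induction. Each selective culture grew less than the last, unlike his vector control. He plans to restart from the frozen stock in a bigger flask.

A bigger flask will not stop losses that recur every generation. C9 may be transposing before induction, so he should use the most active enzyme this strain can keep. I would start with Himar1 E137K, which lacks C9's Q131R substitution, under both an inducible promoter and a riboswitch. That arrangement persists and still transposes in Chlamydia, though it may behave differently here. He should passage it under selection beside empty vector for the entire production period. If it holds, inducing more cells can compensate for the lower activity.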